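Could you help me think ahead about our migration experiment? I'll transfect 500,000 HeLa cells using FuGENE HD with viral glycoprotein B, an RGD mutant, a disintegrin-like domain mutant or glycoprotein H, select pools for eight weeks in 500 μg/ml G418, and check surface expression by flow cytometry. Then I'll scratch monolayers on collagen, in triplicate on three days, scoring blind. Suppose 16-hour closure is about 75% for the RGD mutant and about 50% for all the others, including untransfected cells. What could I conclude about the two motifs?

Only one pool differs, so could selection have enriched motile cells by chance? That would require a few unusual clones to dominate it. Transfecting 500,000 HeLa cells should give roughly hundreds of stable founders or more, averaging out clonal differences, and G418 does not select for movement. Your other three pools also went through the same eight weeks and all match untransfected cells. Drift is therefore an unlikely explanation for 1.5-fold greater closure.

With comparable surface expression, normal glycoprotein B has no net effect, yet it promotes closure once RGD is disrupted. Because that mutant exceeds untransfected cells, the mutation appears to reveal an activity normally held in check, perhaps by RGD-dependent adhesion. The disintegrin-like mutant retains RGD, so it would stay at baseline whether or not that domain supplies the activity.

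You could conclude that the RGD motif restrains a closure-promoting effect of glycoprotein B, while mutating the disintegrin-like domain alone has no detectable effect. Whether that domain drives the faster closure is a question for a double mutant.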